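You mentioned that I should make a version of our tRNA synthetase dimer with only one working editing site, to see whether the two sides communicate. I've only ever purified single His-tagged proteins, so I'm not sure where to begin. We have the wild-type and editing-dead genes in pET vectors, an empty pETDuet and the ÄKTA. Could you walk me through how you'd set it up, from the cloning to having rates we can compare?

Clone His-tagged wild type and Strep-tagged editing-dead into pETDuet's two sites. Make wild-type/wild-type and dead/dead controls identically. Induce BL21(DE3) with 0.2 mM IPTG overnight at 18 °C, then run nickel, Strep-Tactin and gel filtration to isolate doubly tagged dimers.

Dimers can swap subunits afterward, which could hide communication. Hold some under assay conditions, then rerun it over nickel. Increasing Strep-tagged protein in the flow-through means you should assay immediately or link the subunits genetically.

Measure initial deacylation rates in triplicate, starting around 5 nM enzyme and 1 µM tRNA mischarged with radiolabeled amino acid by your editing-dead enzyme. Subtract a no-enzyme blank and normalize by active-site titration. Half the wild-type rate per dimer fits independent sites, while a clear departure suggests communication.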